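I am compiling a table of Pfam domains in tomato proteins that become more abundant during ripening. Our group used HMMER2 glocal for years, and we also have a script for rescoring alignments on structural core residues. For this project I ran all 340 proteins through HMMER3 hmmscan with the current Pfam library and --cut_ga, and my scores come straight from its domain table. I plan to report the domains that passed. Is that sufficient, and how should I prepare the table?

Yes, that is sufficient. Separate empirical cutoffs become necessary when alignments are rescored on fold-critical residues, particularly if HMMER2 glocal and HMMER3 local hits are then compared or merged. In that setting, HMMER3's reported wrong-superfamily hits tend to look more significant. Your scores come directly from one HMMER3 search, so they are the ordinary bit scores for which Pfam's curators set the gathering thresholds.

Keep the hits that passed --cut_ga, which has already applied each family's sequence and domain thresholds. Where families from the same clan match the same region, retain the best-supported match. List the protein identifier, Pfam accession, coordinates, bit score and independent E-value for each domain. Add model coverage so that readers can recognize partial matches, and include proteins without a passing hit as unassigned.

State the HMMER version, the Pfam release and the use of gathering thresholds in the legend. You can then summarize the domains in your ripening proteins without any further calibration or tightening of the cutoff.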